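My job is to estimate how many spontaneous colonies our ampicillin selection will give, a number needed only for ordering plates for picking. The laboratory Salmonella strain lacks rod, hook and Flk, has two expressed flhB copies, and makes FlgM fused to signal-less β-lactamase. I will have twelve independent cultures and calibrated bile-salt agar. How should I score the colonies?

An early mutation could inflate one culture's count, but with twelve I will recognise a jackpot.

More interesting is that one way of surviving is blocked, and I see only survival. Whatever gets through by another way tends to be credited to the wrong machinery. Dendritic cells given galactose instead of glucose keep their growth signalling on by respiring more, and so falsely seem not to need glucose for it. My extra flhB masks the usual mutants, so calling the remainder new switch regulators would be a similar mistake.

Indeed, about half could be secY (prl) mutants sending the unchanged reporter through Sec. Others could have partly defective FliP, FliQ or FliR pores, letting FliK trigger late export with nothing to measure.

But that misleads only someone assigning a mechanism, and every colony takes the same space on a plate. I'll spread about a billion cells per culture, count all resistant colonies, and order from those totals.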